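A marker is only known to be specific among the cells that somebody has examined. Change the tissue or its state, and others may qualify.

Consider turning rat fat stromal cells into oligodendrocytes, the cells that make myelin. The marker O4 seems a fair test, since the starting cells lack it. But the factor Sox10 alone switches it on in flat, incompletely converted cells, so an inadequate recipe looks successful.

Or consider counting mouse innate lymphoid cells with a Rorc reporter. T cells carry the reporter too, so you exclude anything with a T cell receptor. Those displaying little receptor still get through, and T cells are so plentiful that they can dominate. Another stain, CD5, exposes them.

Now here is a proposal.

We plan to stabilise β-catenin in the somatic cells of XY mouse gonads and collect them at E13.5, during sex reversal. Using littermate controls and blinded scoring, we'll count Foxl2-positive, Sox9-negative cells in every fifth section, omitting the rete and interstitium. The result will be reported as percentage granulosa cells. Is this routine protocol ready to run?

Notice that we alter cell fates while assuming that the labels keep their meanings. Foxl2, like O4, may appear in cells that haven't become what we want. Our exclusions, like the receptor gate, may leak. Both would exaggerate conversion.

There are specific grounds for suspicion. When Znrf3 loss raises WNT signalling in XY gonads, supporting-like cells expand, turn on Foxl2 and appear to range beyond the rete, inflating granulosa counts despite these very exclusions. We must check whether our model does that too.

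So amend the protocol. Co-stain for Pax8, with mesonephric tubules as the positive control, but take the threshold from negative-control background, because the troublesome cells are dim. Report double-positive cells separately. And don't expect Pax8 to perform like CD5, since no known marker cleanly splits these populations. Keep the count provisional until single-cell transcriptomes from individual gonads confirm it.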